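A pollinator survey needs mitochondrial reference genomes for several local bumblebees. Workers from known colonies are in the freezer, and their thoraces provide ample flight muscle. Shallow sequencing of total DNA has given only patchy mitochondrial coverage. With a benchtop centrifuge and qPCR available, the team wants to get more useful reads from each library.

A pellet's read composition depends on everything that sediments into it. In moth thorax, much nuclear DNA survives 1,000 × g and settles at 6,000 × g, making that pellet no more mitochondrial than whole tissue. It follows that the enriched material must be sought in the liquid above. Bees may behave similarly, but that needs checking.

Homogenize thoraces in cold isotonic sucrose buffer and set some aside. Using 10-minute spins at 4 °C, clear the rest at 1,000 × g and divide the supernatant among 2,000, 4,000, 6,000 and 8,000 × g. Transfer each resulting supernatant and pellet it at 13,000 × g.

Measure a mitochondrial and a single-copy nuclear target in the homogenate and the intermediate and final pellets. Twice the template means one fewer cycle, so with ΔCt = Ct(nuclear) − Ct(mitochondrial), enrichment equals 2^(ΔCt of pellet − ΔCt of homogenate).

Adopt the force whose final pellet is most enriched while still supplying a library. Discard the intermediate pellet, and verify the gain with a small sequencing run.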